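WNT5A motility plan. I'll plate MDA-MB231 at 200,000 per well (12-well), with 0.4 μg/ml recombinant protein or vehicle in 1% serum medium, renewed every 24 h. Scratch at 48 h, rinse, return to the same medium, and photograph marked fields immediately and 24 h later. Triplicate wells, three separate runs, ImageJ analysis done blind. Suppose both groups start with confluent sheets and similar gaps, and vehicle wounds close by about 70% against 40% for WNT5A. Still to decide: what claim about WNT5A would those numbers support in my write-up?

Let's put the numbers on the board. With similar starting gaps, 40% against 70% means the WNT5A sheets advanced a little under three-fifths as far. For an illustrative 600 μm scratch, each edge moves about 210 μm with vehicle and 120 μm with WNT5A, so we have 90 μm per edge to explain.

Could that come from division? The cells see WNT5A for 72 hours, so a growth effect has time to develop. But both sheets are confluent when we scratch, which limits the importance of the first 48 hours. During the remaining day they are crowded and in 1% serum, where division is slow. MDA-MB231 cells also fill gaps largely by crawling out as loosely connected individuals, and these distances are well within their reach. For growth to explain our result, division would have to supply over two-fifths of the vehicle closure and be almost abolished by WNT5A. A small contribution is possible, but one that large is unlikely.

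We might also ask whether the treated cells are just unhealthy. Toxicity sufficient to nearly halve closure should show up as rounding, detachment or thinning behind the edge in our photographs. This is an ordinary WNT5A dose, and intact sheets after two days of exposure argue against that explanation.

Provided the difference holds across the three runs, we can write that recombinant WNT5A at 0.4 μg/ml, given for 48 hours beforehand and throughout the assay, reduces MDA-MB231 migration in a low-serum scratch assay. Closure at 24 hours falls from about 70% to 40%, a drop of 30 percentage points or roughly 43% in relative terms. Claims about invasion, metastasis or the signalling pathway would need their own experiments.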